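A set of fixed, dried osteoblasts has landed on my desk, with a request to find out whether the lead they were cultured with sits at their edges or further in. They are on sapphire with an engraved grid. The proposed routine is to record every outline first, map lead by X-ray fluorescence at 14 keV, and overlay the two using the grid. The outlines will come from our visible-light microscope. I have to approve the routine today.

A thin cell absorbs roughly ten times more dose at 5 keV than near 15 keV for the same number of photons per area. That may be why dried cells can shrink during a low-energy sulfur scan. When such a scan supplies the outline, it belongs after the label map, or else peripheral label can look internal, and no grid will repair the overlay.

Here, though, the outlines come from visible light. Taking them delivers no X-ray dose, and the lead map will be the first X-ray exposure these osteoblasts receive. I have no reason to reverse anything, so I am approving the routine as proposed.

I will photograph each cell with the grid in view, focus the X-rays on a spare, and collect the 14 keV spectra. Then I will fit Pb Lα, align on the grid and read the lead's position against the photographed edge.

Beam-induced shrinkage is unevenly reported and seems to depend on the setup. A look under the microscope afterwards will let me confirm that our cells kept their size.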